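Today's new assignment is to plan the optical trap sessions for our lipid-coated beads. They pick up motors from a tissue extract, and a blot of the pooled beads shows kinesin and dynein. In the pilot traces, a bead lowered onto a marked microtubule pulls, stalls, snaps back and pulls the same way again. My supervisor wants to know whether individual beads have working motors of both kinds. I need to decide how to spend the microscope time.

Should I record longer? That would mostly buy more pulls from whichever team already faces the microtubule. Motors on the far side need a new orientation to get their turn, so the time should go into repeated landings of the same bead.

After several stalls, I will move it away from the filament and glass, shutter the laser for a moment while following it by eye, retrap it, and land it on that filament again. Each landing gets roughly 45 seconds to show activity.

How many landings do I need? I can estimate the plus-ward probability p from first landings that went one way. With similar beads and independent landings, a bead with both motors hides one through n active landings with probability pⁿ + (1−p)ⁿ. For a risk under 5%, I should budget six at p = 0.5 and fourteen at p = 0.2, stopping early when both directions appear.

The second landing already gives me a check. If all beads have both, a fraction 2p(1−p) should reverse, whereas separate populations give none. Going beyond one retest is an extrapolation, so I'll measure our own reversal rate and hold bead diameter fixed.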